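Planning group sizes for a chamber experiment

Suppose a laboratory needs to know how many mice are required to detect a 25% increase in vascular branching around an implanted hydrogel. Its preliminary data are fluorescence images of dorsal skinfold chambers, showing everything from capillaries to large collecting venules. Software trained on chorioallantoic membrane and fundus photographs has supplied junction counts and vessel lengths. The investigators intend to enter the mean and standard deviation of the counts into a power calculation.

Inspect the tracing of the widest venules before using either statistic. Software trained on other image types can draw one thick vessel as a network and mark a single fork repeatedly. Because the false links are short, counts can approach ten times the manual value while length agrees and the overlay looks convincing. The standard deviation may then largely reflect how much venule each field contains.

Decide whether capillaries count, and have one rater mark junctions in wide-vessel regions and a fine-vessel region before seeing the tracing. Then magnify the overlay. Each vessel should have one centerline, and each fork one marker. Record junctions inside lumens, duplicates, artifacts and misses separately. For matching regions, calculate automated/manual and plot manual minus automated against their mean, treating counts and lengths separately.

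If false junctions are common, base the group size on manual counts, allowing about twelve minutes per image. Rescaling cannot rescue the calculation, since dividing every count by ten leaves the relative variability unchanged. The size of the error also rests on limited evidence and must be measured locally.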